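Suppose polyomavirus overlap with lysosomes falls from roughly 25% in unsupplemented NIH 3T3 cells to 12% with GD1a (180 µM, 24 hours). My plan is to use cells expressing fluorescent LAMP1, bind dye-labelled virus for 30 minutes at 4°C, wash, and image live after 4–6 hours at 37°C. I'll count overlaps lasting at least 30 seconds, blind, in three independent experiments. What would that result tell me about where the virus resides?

I'll follow a particle from the surface. GD1a is a receptor, so supplementation could change how much virus survives the wash and enters my denominator. If twice as much bound, 12% could represent as many lysosomal particles as 25% did. The share would still be lower, but I'd record counts per cell. Virus stranded on the surface could also dilute that share, although about half the counted particles would have to be newly stranded, which seems unlikely after 4–6 hours with a functional entry receptor.

Inside, the particle passes through early endosomes into LAMP1-positive late endosomes and lysosomes. Could added lipid shrink these enough to lower overlap without changing sorting? A virion inside a smaller vesicle still overlaps it and travels with it. Shrinkage mainly reduces chance overlaps, which the 30-second rule already largely excludes. About half the virus-bearing vesicles would have to become undetectable, and lipid loading is, if anything, more likely to swell them. I'd dismiss that explanation.

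From there, virus can stay, recycle or move to the endoplasmic reticulum. The dye follows capsid protein to each destination, but my score lumps together everything lacking LAMP1.

I'd therefore read the result as a real redistribution: with GD1a, about half as large a share of visible virus resides in late endosomes and lysosomes at 4–6 hours. That fits GD1a directing virus onward to the endoplasmic reticulum, but locating the remainder there would take an ER marker, and distinguishing faster exit from reduced arrival would take earlier time points.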